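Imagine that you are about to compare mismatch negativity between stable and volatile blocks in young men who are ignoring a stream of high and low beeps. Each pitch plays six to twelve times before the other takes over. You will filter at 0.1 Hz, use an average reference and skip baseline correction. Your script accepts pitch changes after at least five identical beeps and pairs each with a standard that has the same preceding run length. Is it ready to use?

The shortest run here is six beeps long. Why does that matter? With this preprocessing, demanding five repetitions sometimes misses the stable–volatile difference in sequences where it throws away changes after short runs. There, you would require just two and match standards on run length.

But every change in our sequence already qualifies, and our standards are already matched. Lower the minimum to two and you gain no deviants, and therefore no standards either. So we run the script as written.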